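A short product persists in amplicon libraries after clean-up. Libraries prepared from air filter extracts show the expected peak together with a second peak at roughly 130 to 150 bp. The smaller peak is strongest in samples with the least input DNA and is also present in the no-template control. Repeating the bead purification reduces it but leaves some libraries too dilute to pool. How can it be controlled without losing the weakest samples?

This is almost certainly adapter-tagged primer dimer, which dominates when template is scarce.

1. Pool before further clean-up. Quantify only the target peak, pool on that, then clean the pool once or twice at about 0.7 to 0.8 times bead volume, testing the ratio against your amplicon size. Elute small. Gel-purify the pool if dimer persists.

2. For new libraries, use hot-start polymerase, set up on ice, and try 0.1 to 0.2 µM primers with slightly warmer annealing. In two-step protocols, remove dimer before indexing.

3. For the weakest samples, concentrate the extract or combine replicate PCRs before one clean-up, rather than adding cycles.

Check the final pool's trace, since short products cluster preferentially. Sequence the no-template control and filter blanks too, because reagent contaminants matter at this biomass.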